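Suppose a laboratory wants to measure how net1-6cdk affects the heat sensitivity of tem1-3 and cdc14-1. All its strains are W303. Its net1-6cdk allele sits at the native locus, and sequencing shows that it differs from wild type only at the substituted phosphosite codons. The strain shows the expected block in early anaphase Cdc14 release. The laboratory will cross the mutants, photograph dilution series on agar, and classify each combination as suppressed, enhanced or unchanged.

The standard comparison of single and double mutants is appropriate, and the existing allele can be used directly.

Rebuilding becomes necessary when a claim about substitutions rests on a tagged allele. Untagged net1-6cdk suppresses several mitotic exit network mutants in W303, whereas a version with a C-terminal TEV-9Myc tag is briefly reported to worsen cdc15-2 and dbf2-2. The tag might cause this, or a hidden difference between strains might. Here the sequence shows only the intended substitutions, and the backgrounds match. This is already the allele on which a conclusion should rest, and making a tagged version would add nothing to the question.

Proceed as follows.

1. Cross net1-6cdk to each heat-sensitive mutant, sporulate the diploids, and dissect tetrads at a permissive temperature.
2. Genotype the progeny. Because the phosphosite allele has no marker, identify it by sequencing. Keep wild-type, single-mutant and double-mutant segregants.
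3. Grow cultures at 23°C, adjust them to equal density, and prepare tenfold dilutions.
4. Spot each double mutant beside its single mutants and wild type on the same plate. Include slk19Δ cdc14-1 or spo12Δ cdc14-1, with the corresponding single deletion, as a control for enhancement. These deletions are lethal with tem1-3, so those doubles cannot be spotted.
5. Incubate replicate plates at a permissive temperature, at temperatures where the heat-sensitive single mutant still grows, and at temperatures where it fails. This range allows both worsening and rescue to show.
6. Compare growth within each plate. Score better growth than the heat-sensitive single mutant as suppression. Score poorer growth as enhancement if net1-6cdk alone does not account for it.

Expect suppression of tem1-3 and no change with cdc14-1. These are interactions of the allele, which may have effects beyond early Cdc14 release. Go ahead with the present strains and report the results as effects of net1-6cdk.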